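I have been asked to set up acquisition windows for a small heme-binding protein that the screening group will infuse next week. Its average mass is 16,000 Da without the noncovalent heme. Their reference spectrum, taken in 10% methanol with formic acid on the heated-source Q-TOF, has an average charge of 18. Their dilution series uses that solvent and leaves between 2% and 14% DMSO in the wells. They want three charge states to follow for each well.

The reference was sprayed without DMSO, so I cannot simply copy its peaks. My instinct is to move to higher charge, since DMSO accumulates as droplets evaporate. But at about 5–15% it can lower charge, even after acid has unfolded the protein. Compaction is the proposed reason, though that is an inference.

First I need an estimate. At 2%, I expect little change or a slight rise. At 10–14%, multiplying 18 by 0.85–0.9 gives about 15 to 16. The evidence is narrow and labs disagree, so my own spectra must decide.

Second, and most important, I will infuse protein in the exact sample solvent with the final source settings and record the whole envelope. Fading high-charge peaks could just mean that signal has moved to lower charges.

Third, because the DMSO varies, I will scan it. I will merge a constant protein flow with DMSO and diluent streams, changing their ratio at constant total flow over about forty one-second steps. I must correct for dilution and transit delay, and flush between runs because DMSO lingers in tubing.

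Fourth, at each concentration I will calculate average charge as Σ(zI)/ΣI, where I is the intensity at charge z. I will choose the three adjacent states with the greatest summed intensity, since the mean and the tallest peak need not coincide. The two ends of the series may need different sets.

Fifth, I will convert with m/z = M/z + 1.007. Acid releases the heme, so M is 16,000. If 15+, 16+ and 17+ win, the centres are 1067.7, 1001.0 and 942.2.

Finally, I will confirm that each set contains the tallest peak and that sliding it one charge either way does not raise the sum. Then I will rerun the DMSO-free control to look for carryover. If they later switch to native buffer or unheated nanospray, or exceed 15% DMSO, I will measure again.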